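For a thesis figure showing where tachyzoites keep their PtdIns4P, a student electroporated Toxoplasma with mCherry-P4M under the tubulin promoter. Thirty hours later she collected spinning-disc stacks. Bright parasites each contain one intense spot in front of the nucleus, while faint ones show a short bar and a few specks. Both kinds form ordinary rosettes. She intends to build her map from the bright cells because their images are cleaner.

The pattern changes shape as expression rises. A passive reporter would give roughly signal = background + gain × lipid distribution, so adding probe would mainly brighten the same picture.

However, bound probe also occupies lipid. For simple binding, the occupied fraction is P/(P + Kd), where P is the free probe concentration. P4M has a Kd near 4 nM, against about 3 µM for GOLPH3, so it approaches saturation at far lower concentrations. This probably explains why abundant P4M makes undersized vesicles of dense granule cargo pile up, although the mechanism is inferred. The probe then labels the pile, while rosettes still form.

It follows that she should lower P, raise Kd and judge disturbance independently of probe fluorescence.

1. Express GOLPH3 or use dim P4M cells.
2. Stain for GRA3 and TgSORTLR alongside probe-free parasites.
3. Group cells by total probe fluorescence, and score cargo clustering in the GRA3 channel.
4. Map only groups whose granules match the probe-free pattern.

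If the faint cells pass, their bar and specks belong in the thesis figure.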